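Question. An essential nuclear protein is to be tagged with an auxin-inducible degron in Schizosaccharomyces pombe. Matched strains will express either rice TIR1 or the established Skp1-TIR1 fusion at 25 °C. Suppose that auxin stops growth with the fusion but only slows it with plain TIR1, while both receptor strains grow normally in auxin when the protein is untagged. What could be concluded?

Model answer. Toxicity from auxin or the receptors is excluded by the normal growth of the untagged strains.

Reading the result as stronger depletion draws on the fusion's reputation, and a design's reputation can mislead when it was earned in another host. In S. cerevisiae, for unknown reasons, the fusion preserves a reporter's baseline but clears it from nuclei in about two hours, against about 20 minutes for the leakier plain TIR1.

That trap requires a change of species. S. pombe is fission yeast, the very organism in which the fusion improves depletion. The ordinary interpretation therefore stands: growth depends on the protein, and the tighter arrest most reasonably reflects its fuller removal. Use the fusion strain for further work.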